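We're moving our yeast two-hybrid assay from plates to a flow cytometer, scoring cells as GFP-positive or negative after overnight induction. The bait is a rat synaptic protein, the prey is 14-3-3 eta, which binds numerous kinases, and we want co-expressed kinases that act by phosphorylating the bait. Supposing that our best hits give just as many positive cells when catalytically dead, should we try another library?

A positive-or-negative score tells you that a threshold was crossed, without saying what pushed it over. If two inputs can each do so, deleting one will understate its importance. Pharmacologists meet this with lidocaine, which releases a peptide from mouse nerves through two ion channels. At a high dose, nerves without those channels release it by other means, so the channels appear dispensable.

In your cells, the other input could be a kinase forming a physical link between bait and prey. That probably occurs with growth reporters, and I would suspect it with GFP too. Changing libraries might mean abandoning correct answers.

Stay with these hits, provided that they repeat and require prey. A positive dead mutant leaves phosphorylation undetermined, so measure it next. Transfect mammalian cells with bait and either active kinase, dead kinase or empty vector, and check that expression is comparable. Compare phosphoprotein staining of the immunoprecipitated bait, corrected for its amount, and pull-down by recombinant prey, corrected for input. Move on with kinases whose active form outperforms both controls in each test.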